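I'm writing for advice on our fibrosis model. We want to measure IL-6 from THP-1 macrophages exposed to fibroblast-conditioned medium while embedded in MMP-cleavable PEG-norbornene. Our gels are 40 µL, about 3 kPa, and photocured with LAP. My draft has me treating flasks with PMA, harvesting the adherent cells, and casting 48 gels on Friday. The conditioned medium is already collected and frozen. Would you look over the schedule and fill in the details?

I would make one major change, which is to move the PMA treatment to after casting. Harvesting a single macrophage batch looks tidy, but those cells can die in large numbers under curing conditions that are gentle on monocytes. The cause is unsettled, with free radicals the leading suspect. You could spend your conditioned medium on gels with few cells left to respond.

Until Friday, keep the cells growing untreated in suspension. Then mix them at 5 million/mL into PBS containing your eight-arm PEG (7 mM norbornene groups), crosslinker (5 mM thiols), a laminin-derived adhesion peptide (2 mM), and LAP (2 mM). Spread each gel thinly and illuminate for two minutes at 365 nm and 10 mW/cm².

From Friday to Monday, give each gel 72 hours in 500 µL RPMI with 10% serum and 200 nM PMA, which is about 123 ng/mL. Withhold PMA from several gels, and differentiate some cells on plastic as a reference.

On Monday, wash at least twice and return to PMA-free medium before applying your treatment. Should unstimulated IL-6 be high, try extending the washes or resting the cells.

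Verify differentiation that day by dissolving about four gels in 1 mL collagenase (300 U/mL, 37°C, up to 30 minutes), pipetting at ten-minute intervals. Collect the cells at 150 × g for five minutes. Stain for CD11b before fixing and permeabilizing for CD68. Their flow profiles should approach the plastic reference and differ from the untreated controls.

Reserve other gels for confocal live/dead counts on days 1, 3, and 7, and express IL-6 relative to living cells.

Reports from other laboratories are inconsistent, and the support for this schedule is limited to THP-1 cells in one soft gel. Make this Friday a small run comparing viability under your order and mine, and cast all 48 once you have seen the answer.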